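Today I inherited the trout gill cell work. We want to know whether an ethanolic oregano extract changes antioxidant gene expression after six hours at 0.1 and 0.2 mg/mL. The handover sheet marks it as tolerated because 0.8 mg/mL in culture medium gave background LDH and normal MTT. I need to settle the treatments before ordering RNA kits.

I notice that nobody tested our actual doses. Damaging constituents might precipitate at 0.8 mg/mL but reach the cells at 0.1, and early MTT can miss leakage. I don't know that oregano does this, so I'll check.

I'll measure six-hour LDH across twofold steps from 0.0125 to 0.8 mg/mL, holding ethanol constant. Scaling vehicle to 0% and full lysis to 100%, I'll keep only doses below the first one exceeding 10%. I'll also compare the absorbance of cell-free mixtures before and after gentle centrifugation, since a growing fractional loss would reveal precipitation.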